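Green cells sorted from an Aplnr-CreER reporter mouse lung are meant to be capillary cells. Some actually line arteries and veins, which share the label, so their gene activity is wrongly assigned to capillaries.

Another mouse driver, Slc6a4-Cre, is used to destroy thalamic neurons selectively. At birth it also faintly labels deep cortical neurons, and treatment then depletes these too, probably directly. Both labels cover more territory than their users assume.

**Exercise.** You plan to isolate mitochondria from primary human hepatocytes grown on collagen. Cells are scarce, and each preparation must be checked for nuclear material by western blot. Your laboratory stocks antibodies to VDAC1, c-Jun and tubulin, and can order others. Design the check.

**Solution.** Here too a single label would define a source, so any overlooked source would be added to it. Choose c-Jun, and nuclei correspond to the capillaries or thalamus, while mitochondria could be the extra territory. You would overestimate contamination and waste scarce material.

Both c-Jun and Jun-D occupy mitochondria in HepG2 liver cancer cells. For primary hepatocytes this is only a suspicion, but it leaves a mitochondrial Jun band inconclusive.

Order an antibody to the structural protein histone H3. Load 15–20 µg per fraction and confirm strong nuclear H3. Pass mitochondria showing enriched VDAC1, faint tubulin and little or no H3. To test c-Jun, probe it alongside: a band in H3-negative mitochondria disqualifies it as your nuclear marker.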